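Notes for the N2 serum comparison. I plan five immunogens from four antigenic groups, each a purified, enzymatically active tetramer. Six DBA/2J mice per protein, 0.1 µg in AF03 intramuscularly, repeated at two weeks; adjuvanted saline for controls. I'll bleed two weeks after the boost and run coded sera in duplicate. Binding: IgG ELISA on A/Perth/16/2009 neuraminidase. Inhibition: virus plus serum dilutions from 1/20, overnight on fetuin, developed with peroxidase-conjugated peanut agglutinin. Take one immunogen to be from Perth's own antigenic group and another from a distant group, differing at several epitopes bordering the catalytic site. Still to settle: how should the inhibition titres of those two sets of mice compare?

The titre begins with the injected tetramer, which must stay folded and raise antibody. A preparation that immunized poorly would give weak Perth reactivity and could mimic antigenic distance. However, enzymatic activity is good evidence of native folding, and two adjuvanted doses should prime mice even at 0.1 µg. Modest differences in potency are plausible, but outright failure is unlikely. Strong Perth ELISA binding would exclude it, and any serum weak in both assays can be checked against its own immunogen.

The resulting serum contains antibodies to both conserved and variable surfaces. The ELISA counts both, whereas inhibition mainly counts those that block access of bulky fetuin to the catalytic site. Changes around that site therefore remove much of the inhibitory fraction while leaving considerable binding. Antibodies to haemagglutinin could obstruct neuraminidase on whole virions, but purified neuraminidase will not elicit them.

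In the well, uninhibited enzyme removes sialic acid from fetuin, exposing galactose. Serum and virus are washed away, and peanut agglutinin reports the galactose left on the plate. Nonspecific serum inhibitors could lower this signal at the first dilutions, but they would have to rival the specific titres to hide the difference. That is unlikely for well-immunized mice, and the saline group will reveal this floor. The virus dose should be set within the linear range for the overnight incubation.

Provided that the test virus carries Perth neuraminidase, the mice given the same-group immunogen should have clearly higher 50% inhibition titres. As a rough estimate, the distant group should be at least fourfold lower, possibly more than tenfold, with some sera near or below 1/20. ELISA titres should differ less, and retained binding with reduced inhibition would support a real antigenic difference around the catalytic site.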